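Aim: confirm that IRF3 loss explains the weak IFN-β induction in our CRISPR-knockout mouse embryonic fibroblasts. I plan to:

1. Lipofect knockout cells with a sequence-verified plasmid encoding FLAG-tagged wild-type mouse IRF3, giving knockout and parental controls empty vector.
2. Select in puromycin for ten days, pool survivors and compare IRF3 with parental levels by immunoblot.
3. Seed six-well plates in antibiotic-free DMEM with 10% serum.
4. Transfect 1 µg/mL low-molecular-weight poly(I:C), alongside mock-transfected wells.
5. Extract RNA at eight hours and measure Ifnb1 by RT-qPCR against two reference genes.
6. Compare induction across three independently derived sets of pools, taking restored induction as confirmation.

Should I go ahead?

Plasmid rescue ordinarily treats the delivered DNA as inert, which is not a safe assumption in fibroblasts that sense cytosolic DNA through cGAS and STING. Lipofection could trigger interferon and prime the RNA sensors, particularly once IRF3 is restored. Here, however, ten days of selection should allow that transient response to subside. Empty-vector controls share the handling, and mock-transfected wells would reveal continuing Ifnb1 expression.

The stimulus must also suit the cells. Fibroblasts can respond poorly to poly(I:C) added to the medium, but transfection delivers it to cytosolic sensors, with the low-molecular-weight form favouring RIG-I. Mouse embryonic fibroblasts normally have this pathway, and their early response depends heavily on IRF3 because basal IRF7 is low. Eight hours is a reasonable sampling time, and the parental cells will show whether delivery and sensing worked.

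Excess IRF3 could conceivably compensate for an unrelated defect, while a pool containing few expressing cells could give weak rescue. The immunoblot against parental levels should reveal a substantial mismatch in either direction. It would likewise expose failed selection if the knockout line had retained puromycin resistance from the CRISPR procedure. Independent pools make integration effects an unlikely explanation, and interference from the FLAG tag would tend to prevent rescue rather than falsely produce it.

Persistent Cas9 could cut the rescue construct, but this too would generally appear as missing protein or failed rescue. Residual plasmid cannot directly contaminate the readout, because the assay measures endogenous Ifnb1.

None of these risks offers a likely route to false confirmation, so the experiment should go ahead as planned. Restored induction at roughly parental IRF3 levels would support, with good confidence, the conclusion that IRF3 loss explains the weak response.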